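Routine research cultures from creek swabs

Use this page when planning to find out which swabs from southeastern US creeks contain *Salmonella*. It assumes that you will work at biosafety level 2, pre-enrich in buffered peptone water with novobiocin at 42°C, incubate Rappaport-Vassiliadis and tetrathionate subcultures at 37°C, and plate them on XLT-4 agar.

1. Whenever both broths are negative, streak the pre-enrichment itself onto XLT-4. For these swabs and conditions, trusting the broths alone can lose upwards of about a fifth of positives.
2. Keep every pre-enrichment until scoring is finished, so that this remains possible. Try the refrigerator first, since optimal storage is still an open question.
3. Give the plate 24–48 hours at 37°C so that colonies can develop.
4. Purify suspects and confirm with *Salmonella* antiserum, because appearance can mislead.
5. Score any confirmed isolate as positive, since one successful route proves presence.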